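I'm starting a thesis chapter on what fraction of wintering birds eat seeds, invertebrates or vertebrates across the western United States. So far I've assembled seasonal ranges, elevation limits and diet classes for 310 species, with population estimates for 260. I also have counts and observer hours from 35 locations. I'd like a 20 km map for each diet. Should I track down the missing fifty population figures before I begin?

You can begin now with all 310 species. Clip the winter ranges by elevation and grid them in an equal-area projection. In each cell, divide the number of species with a given diet by the total number present.

That often approximates the share of individuals at least as well as converting populations to densities over whole ranges. Those densities miss local variation, and one inflated value can swamp a cell. Species fractions are systematically off when diet predicts local abundance, so test that with an analysis of variance of log abundance by diet at each location.

Next, set aside distant locations and calculate each diet's observed share from birds per observer hour. Regress mapped shares on these, noting R² and slope. Expect the peaks to come out too low. Try weighted maps too, and repeat the comparison with the same 260 species in each version.

Decide diet by diet, changing only where validation improves. Vertebrate eaters deserve particular attention, as modeled abundances can help there, although evidence for that exception is limited.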